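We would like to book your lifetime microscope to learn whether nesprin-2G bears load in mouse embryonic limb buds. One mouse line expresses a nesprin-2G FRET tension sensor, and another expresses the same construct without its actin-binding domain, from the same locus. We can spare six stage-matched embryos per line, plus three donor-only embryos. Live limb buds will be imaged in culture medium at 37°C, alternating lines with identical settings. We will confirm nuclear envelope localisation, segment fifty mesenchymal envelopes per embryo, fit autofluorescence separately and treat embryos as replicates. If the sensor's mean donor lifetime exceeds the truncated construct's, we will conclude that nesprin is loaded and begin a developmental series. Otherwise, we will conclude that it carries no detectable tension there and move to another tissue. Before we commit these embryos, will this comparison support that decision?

Tension separates the sensor's fluorophores, reduces energy transfer and lengthens the donor lifetime, so you are looking in the right direction. Alternating lines takes care of instrument drift, fitting autofluorescence limits contamination from the tissue, and counting embryos as replicates avoids treating three hundred envelopes as independent. I would trust a clear lifetime difference to be real.

But would the two constructs have the same lifetime if neither were loaded? Sharing a locus should match their transcription, and envelope localisation shows that both reach the right place. Neither ensures that they accumulate or pack alike. Removing the actin-binding domain could change turnover, clustering or the fluorophores' relative orientation. On a crowded membrane, donors can also transfer energy to acceptors on neighbouring molecules. Your donor-only embryos cannot reveal these effects, because they have no acceptor.

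That unknown offset reaches both branches of your decision. If the truncated protein packs more tightly, its lifetime could be shorter with no force involved, and you would begin a developmental series on an artefact. If it transfers less energy at rest, it could cancel a real tension signal, and you would abandon a loaded tissue. Since only a fraction of sensors may be stretched at once, even a modest offset could rival the effect you want. More embryos would only measure the mixture more precisely.

Unloading the sensor itself would separate these explanations, and each embryo offers a second limb bud for doing so. Disrupting actin should shorten a loaded sensor's lifetime, while the truncated line would reveal side effects of treatment, such as those from altered nuclear shape.

I cannot tell you whether the offset is large, but your comparison alone cannot support either decision. Book the session with the same embryos, giving one bud latrunculin and its partner vehicle in both lines, and confirm afterwards by staining that actin was disrupted. Start the series if the sensor's lifetime falls clearly more than the truncated construct's. Otherwise, report no detectable actin-dependent tension and move on.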